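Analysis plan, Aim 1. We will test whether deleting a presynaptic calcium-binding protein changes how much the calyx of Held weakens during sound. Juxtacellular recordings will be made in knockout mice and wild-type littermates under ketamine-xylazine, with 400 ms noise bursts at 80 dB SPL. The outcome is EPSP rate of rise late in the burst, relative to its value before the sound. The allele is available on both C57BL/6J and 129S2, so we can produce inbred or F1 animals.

We will breed on pure C57BL/6J and record at 30–60 days. The F1 hybrids fire spontaneously about twice as fast and barely depress during sound, probably because their synapses are already depressed, which could conceal a knockout effect. We will plot each cell's outcome against its spontaneous rate and compare genotypes separately below and above 20 Hz, after confirming similar firing rates. The quiet group is primary, since pooling dilutes differences. Because the strain evidence is thin, we will first check that quiet controls fall to roughly 60% of baseline.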